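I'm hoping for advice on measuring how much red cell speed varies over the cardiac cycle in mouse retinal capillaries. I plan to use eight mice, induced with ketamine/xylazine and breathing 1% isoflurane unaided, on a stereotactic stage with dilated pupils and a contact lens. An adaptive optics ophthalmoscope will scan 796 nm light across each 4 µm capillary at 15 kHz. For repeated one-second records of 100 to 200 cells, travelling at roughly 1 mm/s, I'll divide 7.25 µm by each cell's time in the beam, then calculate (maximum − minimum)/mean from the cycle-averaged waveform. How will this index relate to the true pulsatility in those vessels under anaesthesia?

Each cell spends about 7 ms in the beam, spanning roughly 100 scans, and each heartbeat contains a few dozen cells, so the waveform is well resolved. The assumed 7.25 µm length cancels in the ratio.

Retinal motion would matter if its speed along the vessel approached the pulsatile swing. As a rough estimate, a heartbeat-driven excursion of 1 µm at 5 Hz adds only ±0.015 mm/s, against swings of probably a few tenths of a millimetre per second. Breathing can move the eye further, but it is not locked to the heartbeat and largely averages out across cycles.

Your index should therefore closely approximate the true pulsatility under this anaesthesia.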